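DNA from a sheep's nasal swab can test negative for a respiratory bacterium, yet positive when diluted tenfold. Something in the extract, possibly the abundant background DNA, inhibits the amplification on which the test depends.

Seawater detergents show a related effect. When extracts are pooled, negatively charged detergents hide positively charged ones from a measuring dye, probably by pairing with them. In both cases, the target's companions make it read low.

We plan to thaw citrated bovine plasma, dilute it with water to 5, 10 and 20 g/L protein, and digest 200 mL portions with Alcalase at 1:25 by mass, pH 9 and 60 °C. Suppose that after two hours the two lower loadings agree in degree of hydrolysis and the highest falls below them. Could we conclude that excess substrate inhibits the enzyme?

Varying a crude sample varies everything in it, and any ingredient may depress the response. Plasma's small solutes stand where the swab's inhibitor and the masking detergents stood. They rise with the protein, creating a decline that resembles substrate inhibition, so the conclusion would be unsafe.

The swab's remedy does not transfer. Here enzyme is diluted along with sample, leaving contaminant per unit of enzyme unchanged. That may explain why the lower loadings can agree while both are about a third too low.

Even the most dilute run is therefore no baseline, and separation is needed. Dialyse cold through a 14 kDa membrane until the surrounding distilled water stays near 1 µS/cm. Remeasure protein, rebuild the series, and run untreated plasma alongside at 5 and 20 g/L. Expect the dialysed series to lie flat, near 19%.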